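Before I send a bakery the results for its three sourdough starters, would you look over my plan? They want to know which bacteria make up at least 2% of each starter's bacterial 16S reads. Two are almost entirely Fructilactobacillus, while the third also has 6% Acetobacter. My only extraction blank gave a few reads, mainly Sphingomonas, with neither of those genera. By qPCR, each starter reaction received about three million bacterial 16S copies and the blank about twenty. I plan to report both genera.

Go ahead and report both, using the 2% threshold you agreed with the bakery. Your qPCR values settle the matter. Six percent of three million is on the order of 180,000 starting copies of Acetobacter, against a total reagent background of about twenty.

A taxon's absence from one blank becomes misleading when a sample contributes very little DNA. Under those conditions, a lone contaminant molecule that happens to enter one tube can amplify into a convincing share of its reads. You would then need to compare taxa with a dominant contaminant in the same sample, or repeat the amplification. In your starters, such a molecule competes with millions of others and stays far below anything you intend to list, so neither precaution is needed.

Finish with your usual read quality checks, and make sure that chloroplast and mitochondrial reads from the flour are excluded from the totals. Then give the bakery one table per starter, showing genera and read percentages, with a note that the blank contained neither reported genus.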